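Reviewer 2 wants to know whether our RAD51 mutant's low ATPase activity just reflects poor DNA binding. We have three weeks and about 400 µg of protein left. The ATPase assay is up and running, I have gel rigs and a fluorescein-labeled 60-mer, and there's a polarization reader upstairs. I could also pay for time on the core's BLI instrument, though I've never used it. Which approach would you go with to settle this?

I'd use polarization, backed by a DNA titration in your ATPase assay, and skip BLI.

Titrate wild type and mutant from about 10 nM to 3 µM against 5 nM 60-mer in ATPase buffer with ATP. Triplicate twofold series in 20 µL wells take under 20 µg each. If the signal is poor, fall back on gel shifts.

Then measure ATPase for both at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per monomer with 1 mM ATP, ideally using the same 60-mer unlabeled. On long ssDNA, wild type can peak near three and then fall, so converging rates can mimic rescue. Your oligo may simply plateau, so compare whole curves. If the mutant needs more DNA to reach its maximum, suspect weak binding or assembly. If it reaches a lower maximum at the same ratio, and polarization shows it is bound, binding alone can't explain the defect, and that is your figure for the reviewer. Keep calcium and AMP-PNP out, since they could hide a binding defect.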